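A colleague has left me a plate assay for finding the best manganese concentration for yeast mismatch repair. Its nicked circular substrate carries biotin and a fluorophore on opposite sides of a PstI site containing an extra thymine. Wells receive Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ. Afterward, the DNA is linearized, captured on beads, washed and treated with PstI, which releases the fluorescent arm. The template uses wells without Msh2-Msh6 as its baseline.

Any break through both strands at the site will release dye. PstI can cut the insertion-free strand while the extra thymine is still there, so a close Mlh1-Pms1 nick on the other strand frees the arm from unrepaired DNA. Since manganese stimulates Mlh1-Pms1, I could end up optimizing nicking alone.

Each manganese concentration therefore needs its own partner well with no polymerase and everything else intact, especially Msh2-Msh6. I'll calculate percent release as 100 × released signal / (released + retained signal), subtract the partner's value, and choose the concentration with the largest reproducible difference. I'll record both readings, because polymerase may repair some background molecules and the correction is only approximate. Endonuclease-dead Mlh1-Pms1 should eliminate nick-dependent release in the partner wells, which I'll check once.

The template's baseline has to go. Without Msh2-Msh6, incision falls while strand displacement by polymerase δ can rise, overstating that background. At my chosen concentration I'll substitute Msh2-Msh6(F337A), which curbs displacement but fails to recognize mispairs. The corrected signal should disappear if it is mispair-dependent.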